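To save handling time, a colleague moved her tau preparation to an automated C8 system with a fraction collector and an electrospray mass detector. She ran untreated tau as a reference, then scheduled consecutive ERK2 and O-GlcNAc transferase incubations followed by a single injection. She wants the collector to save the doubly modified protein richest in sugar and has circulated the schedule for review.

Most people would likewise run both enzymes and purify once. However, C8 gives no detectable sugar enrichment once tau is phosphorylated, and changing the detector cannot restore separation.

She should inject after glycosylation alone and select fractions by mass, allowing 203 Da per GlcNAc. After confirming that sugar content varies across the peak, she should desalt, reglycosylate and reinject the poorer fractions. ERK2 comes last, on the desalted rich pools. This sacrifices only a roughly 1.4-fold boost in glycosylation, and the sugar hardly affects how much phosphate ERK2 adds.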